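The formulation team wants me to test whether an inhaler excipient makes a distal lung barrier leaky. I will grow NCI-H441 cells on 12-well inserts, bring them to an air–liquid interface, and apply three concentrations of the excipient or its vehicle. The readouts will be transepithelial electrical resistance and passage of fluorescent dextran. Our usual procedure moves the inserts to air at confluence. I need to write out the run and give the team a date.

Before fixing the date, I should ask whether anything still needs to develop under medium once the sheet has closed. In primary fetal human alveolar cultures it does. Their HTII-280+ type II cells accumulate after confluence and become more numerous submerged, which is why those cultures get 7–14 days before lifting.

Here I have NCI-H441, an established line, and I am measuring a barrier. Neither resistance nor dextran passage depends on building a type II subpopulation. An extended submerged phase would only postpone the answer, so the normal schedule stands.

1. I will seed at our standard density, with at least three inserts for each concentration and for vehicle. I will also include cell-free blanks and inserts for a barrier-disrupting control.

2. I will keep both chambers filled until the monolayers are confluent, checking for gaps under the microscope.

3. At confluence, I will aspirate the apical medium and continue feeding basally with our usual H441 differentiation medium.

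4. I will follow resistance until it levels off, briefly adding warm apical buffer for each reading and removing it afterward. To get Ω·cm², I will subtract the blank resistance and multiply by membrane area. Equilibration time and temperature must stay consistent, since both affect the reading.

5. I will record a baseline for each insert, set aside any that miss our acceptance limit, and assign the rest randomly to treatments.

6. After exposure, I will measure resistance again, add dextran apically and sample the lower chamber at timed intervals. Apparent permeability is the amount crossing per second, divided by the product of membrane area and starting apical concentration.

7. I will compare each dose with vehicle and check viability, so I can tell whether any leak comes with cell death.

I will lift at confluence and quote the team our standard turnaround.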